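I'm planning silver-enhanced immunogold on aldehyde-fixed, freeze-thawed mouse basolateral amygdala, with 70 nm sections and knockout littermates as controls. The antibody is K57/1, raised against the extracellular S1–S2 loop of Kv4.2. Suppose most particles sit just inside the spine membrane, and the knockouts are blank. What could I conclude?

You would be comparing a location observed in processed tissue with one predicted from a sequence. When those disagree, it is tempting to blame the staining or redraw the protein, but the disagreement alone can't say which assumption failed. Calling your inner particles background would discard signal that the knockout shows to depend on Kv4.2. Calling the loop intracellular would overreach, since a knockout doesn't identify the epitope bound.

In fact, cytoplasmic labeling is what K57/1 gives in this kind of tissue, and why remains an open question. Peroxidase and replica labeling agree, so grain size and oblique sectioning don't account for it.

Tally both sides of clean membrane cross-sections, and add an antibody against the intracellular C-terminus. If side and distribution match, report specific Kv4.2 labeling on the cytoplasmic side in your preparation. Make no claim about native topology or live-cell binding, and give the predicted epitope and observed particles separate symbols in your figure.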